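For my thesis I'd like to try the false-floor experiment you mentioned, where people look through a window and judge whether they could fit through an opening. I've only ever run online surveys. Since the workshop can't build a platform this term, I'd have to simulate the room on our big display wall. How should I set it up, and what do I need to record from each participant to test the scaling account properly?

I'd simulate a plain room with an adjustable doorway and move its floor while the viewpoint stays fixed. Read Warren and Whang (1987) first. Secretly raising the floor reduces effective eye height, so people should accept narrower openings.

Stand participants about 1.5 m from the wall, with a forehead rest and one eye covered, looking through a window that hides the screen edges and real floor. Put the virtual camera at their measured eye position and use an off-axis projection based on the screen's dimensions, which is worth getting a technician's help with. Place the doorway about 4 m away, making sure its base stays visible. Leave out furniture, handles and tiles, which give away size, and check the image dimensions with a tape measure.

Use three floors: normal, raised 20 cm and lowered 20 cm. Show nine widths from 30 to 70 cm, eight times per floor, in random order with a blank between trials. Those 216 trials take about 20 minutes with breaks. Ask, "Could you walk through without turning your shoulders?" and give no feedback. Pilot on four or five people to check that the widths run from always no to always yes, then plan on roughly 24, subject to a power calculation.

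Record eye height at the window in shoes, shoulder width at its widest, and stature, measuring shoulders afterwards to avoid priming. Log width, floor, response and response time on each trial, and ask at the end whether they noticed anything changing.

Measure subjective eye height too, because perceived eye level can lie away from the vanishing point and rise with the floor. After the judgments, with the doorway width fixed, have people set a horizontal line to their apparent eye level six times per floor, half from above and half from below. Multiply the screen distance from doorway base to mean setting by doorway distance over screen distance (4/1.5).

Fit a logistic curve for each person and floor to find the width that gets 50% yes responses. Expect roughly 1.1 to 1.2 shoulder widths at baseline, though displays can shift this. Full geometric scaling predicts a constant ratio of that width to eye height above the virtual floor, so raising the floor 20 cm for 160 cm eyes should lower it by 12.5%. A smaller shift could mean that subjective eye height changed less, or that other cues contribute too. To check, report the ratio to each eye height across floors, with confidence intervals.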